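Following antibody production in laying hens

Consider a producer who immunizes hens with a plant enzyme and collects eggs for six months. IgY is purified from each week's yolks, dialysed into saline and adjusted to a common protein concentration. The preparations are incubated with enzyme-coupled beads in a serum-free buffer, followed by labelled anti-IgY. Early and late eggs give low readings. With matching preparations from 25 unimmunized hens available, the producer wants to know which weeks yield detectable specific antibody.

Low readings deserve suspicion when the sample is unheated serum, whose complement can hide weak antibodies from the secondary reagent. Treatment at 56°C for 30 minutes helps in some systems but not others, so serum users should compare treated and untreated portions themselves.

Purified IgY in saline carries no active complement, and the usual reading applies. Leave it unheated, test all preparations at one concentration, and count a week as positive when its signal exceeds the negative mean by more than three standard deviations. Describe other weeks as having no detectable antibody in this assay.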